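Dear student,

A handful of basic residues can both send a protein into the nucleus and help it associate with a partner. Delete them, attach an import signal elsewhere, and association can return, possibly because the new signal also substitutes in binding. You would wrongly decide that the original residues only handled transport.

Or consider an impaired mouse hanging under a wire lid. It may last as long as a healthy one, probably by staying still and anchoring its feet and tail. In both tests, success tells you nothing about the means, and a real loss goes unseen. That brings me to your project.

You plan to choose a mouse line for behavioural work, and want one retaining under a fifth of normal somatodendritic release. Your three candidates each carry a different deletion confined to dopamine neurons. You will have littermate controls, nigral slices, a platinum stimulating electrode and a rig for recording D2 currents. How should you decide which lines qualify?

You too will be judging a loss by a performance that something else can sustain. The current is your hang time, dopamine neurons are the grip, and norepinephrine axons are the feet and tail. Your electrode fires them, and their transmitter activates D2 receptors, so you could reject a good line as too leaky. Unlike an engineered import signal, they can't simply be left out, and your controls have them too.

Their input matters little in a normal slice but can be half of what a mutant retains. Quiet them in every line and its controls with the α2 agonist UK14,304, at 1 µM for about eight minutes, and average three steady peaks. Make sure that 1 µM idazoxan returns the response toward baseline. Then apply your cutoff to the mutant-to-control ratio measured in UK14,304.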